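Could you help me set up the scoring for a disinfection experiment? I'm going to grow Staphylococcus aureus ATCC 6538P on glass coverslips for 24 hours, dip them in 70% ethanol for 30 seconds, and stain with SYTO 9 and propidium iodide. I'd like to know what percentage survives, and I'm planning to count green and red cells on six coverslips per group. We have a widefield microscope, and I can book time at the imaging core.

Book the core, and ask for structured illumination. Under your conditions, many cells stain as hollow green rings, which your widefield microscope may not distinguish from filled cells. They are probably damaged, so a simple color count risks overstating survival. Longer staining won't help, as they stay green after a day refrigerated in propidium iodide (PI).

1. Prepare untreated, dipped and thoroughly ethanol-killed coverslips, with partners for plating. Not every lab gets the same result, so you need this comparison in your own hands.
2. Use about 5 µM SYTO 9 and 30 µM PI, and inspect each channel by itself.
3. Keep three tallies. I is cells with green interiors and no PI, R is cells with red interiors whether or not they have green rims, and H is hollow rings. Separating H from I matters most.
4. Compare with the plates. More rings alongside fewer colonies points to damage. If healthy films are full of rings, titrate SYTO 9 before scoring.
5. Where rings follow killing, try I/(I+R+H) as your intact fraction. Calling damaged rings live multiplies that fraction by 1+H/I, so it doubles when half the green-only cells are hollow.

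For a closer look, you can photograph one field after DAPI, again after PI, and again after SYTO 9. The hollow cells show up only in the final picture. On another coverslip, adding FM 1-43 before SYTO 9 helps place the rim relative to the membrane.

Should the core be unavailable, compare your widefield counts with plating, because extracellular nucleic acids can put a red shell around intact cells. As long as staining isn't understating survival, you could present green as a ceiling on survival and red as a floor on damage.

Take your headline survival percentage from the colonies, and show the three microscopy tallies beside it.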